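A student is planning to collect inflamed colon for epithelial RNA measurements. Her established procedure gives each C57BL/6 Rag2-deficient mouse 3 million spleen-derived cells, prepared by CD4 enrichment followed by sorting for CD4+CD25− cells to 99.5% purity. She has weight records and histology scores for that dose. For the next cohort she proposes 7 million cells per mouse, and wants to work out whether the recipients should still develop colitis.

The prediction follows from what the injected cells do in a host that has no mature T or B cells.

Start with the dose. If N viable cells are injected and a subset makes up a fraction f, the mouse receives N × f cells of that subset. Raising N increases every subset while leaving their ratios fixed.

Next, consider how a colon score arises. Conventional CD4 cells expand, respond to gut microbes and inflame the tissue unless regulatory T cells restrain them. A larger dose should therefore preserve disease, provided that it does not also allow regulation to be rebuilt.

That proviso can fail with CD25-depleted whole spleen. Some conventional cells convert into regulatory cells after transfer, and protection can emerge when three conditions hold together. The conventional pool must be large, at around 6 million cells. Residual CD25−Foxp3+ cells must be present, with about 1% of CD4 cells being enough. Finally, B cells must support the accumulation of converted cells, with 10 million being enough. This is why 40 million depleted splenocytes can protect although 20 million cause severe disease.

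Now substitute the student's values. Her CD4 dose is 7 million × 0.995, or nearly 7 million, which meets the first condition. Sorting on CD25 leaves some Foxp3+ cells, so the second probably holds too. But all contaminants together amount to 7 million × 0.005, or 35,000 cells. Even if every one were a B cell, that would be only a trace, and the host adds none. The third condition fails.

The ordinary expectation therefore stands, and purified CD4 cells do remain colitogenic at 6–10 million. She should confirm purity and viability as usual, inject 7 million, and include some mice at her established dose to compare timing. She should then monitor weights under her normal humane limits and confirm inflammation in a section from each colon used for RNA.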